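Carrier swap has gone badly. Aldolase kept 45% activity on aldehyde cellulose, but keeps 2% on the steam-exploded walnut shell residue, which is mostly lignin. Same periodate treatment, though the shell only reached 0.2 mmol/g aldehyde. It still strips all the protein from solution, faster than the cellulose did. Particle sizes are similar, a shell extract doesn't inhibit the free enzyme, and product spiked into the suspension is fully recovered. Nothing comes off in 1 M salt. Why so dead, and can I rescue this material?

Most likely the aldolase is adsorbing to the lignin and unfolding. Faster uptake despite few aldehydes points to hydrophobic binding, which salt won't release. Sparse aldehydes are gentle on cellulose, but on lignin they probably leave more damaging surface exposed. The enzyme already bound is probably lost, but the carrier may be usable.

The second candidate is quinones, which periodate generates from lignin phenols and which attack cysteines and lysines, possibly including the catalytic one. Burial in pores is a distant third.

To distinguish them, load untreated shell, oxidized shell, and oxidized shell reduced with borohydride, each with and without a prewash in 0.1% Tween 20. If untreated and reduced shell still bind and kill the enzyme, blame adsorption, even if Tween doesn't protect it. If only oxidized shell kills it, blame the reactive groups. Measure supernatant activity too, since Tween may simply prevent binding.

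For a rescue, I'd cover the lignin. Coat the oxidized shell with 1% branched polyethyleneimine at pH 10 overnight, reduce with borohydride, and wash well. Adsorb the enzyme for an hour in 10 mM phosphate, pH 8. If it leaches, first activate the coating with 0.5% glutaraldehyde for an hour, wash thoroughly, and couple cold near pH 7.5. Blocking with BSA is simpler, but uses up aldehydes.

Raising aldehydes toward 1.5 mmol/g may also help, though periodate alone is unlikely to get there because lignin has few vicinal diols. Compare activity per gram of washed solid, and expect modest recovery.

If you still retain under about 10%, delignify with alkaline peroxide and oxidize the remaining cellulose, accepting a large mass loss, or return to your original carrier.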